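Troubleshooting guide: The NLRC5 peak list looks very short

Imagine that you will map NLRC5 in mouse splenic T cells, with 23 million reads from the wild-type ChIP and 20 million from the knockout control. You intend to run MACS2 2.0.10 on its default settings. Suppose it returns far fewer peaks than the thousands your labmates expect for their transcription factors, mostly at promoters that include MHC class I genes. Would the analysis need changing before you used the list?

No change is needed. NLRC5 has few binding sites, so a very short list need not mean that the threshold is too strict.

Default calling does lose real NLRC5 peaks in a different situation. When MACS2 2.0.10 is given more than 300 million ChIP reads and a much shallower control, it finds only about half as many peaks as it does in random subsets of 30 million. Such a library calls for comparing five subsets with the full call and independently confirming any recurring sites that the full call lacks.

Your ChIP library has 23 million reads, which is already fewer than one of those subsets, and its control is of similar size. Whether the loss comes from unequal depths or from sheer depth, neither is present here. Default calling on a whole NLRC5 library in the low tens of millions works, and thinning yours would only throw away useful reads.

Proceed in the usual way.

1. Align both libraries to the same mouse genome build and carry out your normal quality checks.
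2. Give MACS2 the whole wild-type library as the treatment and the whole knockout library as the control.
3. Set the mouse genome size and leave the threshold at q = 0.05. Do not relax it merely to match the peak count of a factor that binds more widely.
4. View the wild-type and knockout tracks together at the called peaks. Look at other likely targets too, since a weak site can go uncalled.
5. Confirm the sites that your conclusions depend on, as you would for any ChIP-seq experiment, using a biological replicate or ChIP-qPCR against the knockout.
6. Annotate the peaks with their nearby genes, and record the software version, settings and read counts.

Keep all the reads, and take the default peak list forward.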